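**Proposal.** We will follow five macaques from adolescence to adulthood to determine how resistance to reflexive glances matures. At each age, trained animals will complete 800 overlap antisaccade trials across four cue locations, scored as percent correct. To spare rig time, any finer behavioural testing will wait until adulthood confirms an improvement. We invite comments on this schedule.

**Review.** The schedule records only a composite at a stage that cannot be revisited. A change in a composite can be divided among its causes only if they were distinguishable at both ends.

Percent correct combines cue-driven capture, forgotten rules and the timing of responses. With overlap trials, macaques rarely move within 150 ms of the cue, yet capture can be greatest near 100 ms. Your baseline would probably understate it, and a later decline in lapses could pass for maturing resistance. Detailed adult testing could never recover the missing adolescent data.

Please bring the finer testing forward and repeat it identically in adulthood. Allow movement from fixation offset, add unpredictable gaps of 100 ms and occasionally 200 ms before the cue, and save even the earliest saccades. Schedule several thousand trials per animal at each age, once performance is stable. Since other labs' findings are mixed, verify while the animals are still young that cue-to-saccade times of 70–170 ms are well covered and that accuracy dips there. The longitudinal comparison should then use accuracy curves over that interval and out to at least 300 ms, scoring recovery to 75%, the dip below chance, and lapses from each age's plateau only.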